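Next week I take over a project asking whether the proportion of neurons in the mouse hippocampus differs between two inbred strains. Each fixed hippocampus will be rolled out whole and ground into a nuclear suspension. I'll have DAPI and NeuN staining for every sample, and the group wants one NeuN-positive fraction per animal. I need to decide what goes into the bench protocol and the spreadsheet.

I'll use the standard protocol and report the NeuN-positive fractions as measured.

The situation that would make me plan more is adding up cell counts from areas dissected out of mouse cortical sections. Those sums run low against the opposite cortex processed whole, and I'd want an uncut hemisphere from each animal as a reference. Here each hippocampus stays whole until I grind it. Nothing is sliced and no regional totals get added together, so I have no reason to set aside reference tissue.

At the bench, I'll follow the same anatomical limits in both strains, homogenize until no fragments are visible, and resuspend well before drawing the sample for staining. I'll have the tubes coded so that I score them without knowing the strain.

The spreadsheet needs the animal, its strain, the number of DAPI nuclei scored and the number of those that carry NeuN. Dividing the last entry by the one before it gives the fraction. I'll compare the strains on those fractions, treating each mouse as one observation.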